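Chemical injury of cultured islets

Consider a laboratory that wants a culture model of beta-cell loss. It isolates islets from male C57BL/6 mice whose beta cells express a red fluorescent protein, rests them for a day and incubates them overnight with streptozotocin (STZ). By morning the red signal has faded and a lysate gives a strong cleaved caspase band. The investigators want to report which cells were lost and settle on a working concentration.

Neither observation establishes that other cells were spared. Although STZ enters beta cells through GLUT2, its selectivity in intact islets is narrow. Over 16 hours, expect preferential beta-cell loss near 1 mM and death of nearly all cell types at 1.5 mM. Inflammatory cytokines can likewise kill both populations, and a lysate cannot distinguish them.

Expose 70–100 islets per condition to vehicle or 0.5, 1.0 or 1.5 mM freshly dissolved STZ for 16 hours. Combine the supernatant with the trypsinised islets, stain with a viability dye brighter than beta-cell autofluorescence, and count living beta, living non-beta and dead cells by flow cytometry. Dead cells remain unclassified because they lose the reporter. Express each group as a percentage of all three together, then calculate for each living type:

Relative survival = treated percentage / vehicle percentage.

The ratio assumes similar recovery, which beads can verify. A suitable concentration lowers beta survival while leaving non-beta survival near one. If both decline, use less. These concentrations rest on limited evidence and require local titration.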